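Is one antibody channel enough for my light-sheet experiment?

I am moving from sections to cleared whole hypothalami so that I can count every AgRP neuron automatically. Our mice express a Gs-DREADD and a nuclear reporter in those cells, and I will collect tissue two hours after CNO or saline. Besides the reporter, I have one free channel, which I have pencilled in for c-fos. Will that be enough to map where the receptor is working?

One channel will do if you give it to phosphorylated CREB (pCREB). Gs signalling in AgRP neurons can raise pCREB and sustain feeding with no detectable c-fos response, so even a complete c-fos map could look blank. Confirm that the antibody tolerates clearing, use fed mice, and compare the percentage of reporter nuclei containing pCREB between treatments. Size the groups from pilot pCREB variation between mice, because thousands of nuclei still represent one animal. Support for this marker split is limited, so check both stains on ordinary sections first.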